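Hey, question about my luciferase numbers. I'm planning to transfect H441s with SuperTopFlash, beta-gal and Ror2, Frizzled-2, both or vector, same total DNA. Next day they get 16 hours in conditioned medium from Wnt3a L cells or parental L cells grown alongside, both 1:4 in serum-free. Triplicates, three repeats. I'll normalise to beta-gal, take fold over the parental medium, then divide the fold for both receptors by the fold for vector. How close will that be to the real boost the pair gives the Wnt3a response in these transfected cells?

The ratio of folds cancels anything that scales both media equally within a transfection, including transfection efficiency and receptor effects on beta-gal expression. Because co-transfected plasmids largely enter the same cells, untransfected cells do not dilute the result.

Other secreted factors could act through Ror2 or Frizzled-2, but the parental medium supplies nearly the same mixture at the same dilution, including residual serum. To mislead, a factor would have to differ substantially between the lines, survive dilution at an active concentration and change a TCF reporter in a receptor-dependent way. That is possible, but unlikely to rival the overexpressed Wnt3a, which directly drives this reporter.

Ligand supply also looks adequate. Roughly 100 to 200 ng/ml in neat medium gives around 1 nM after dilution, or about 300 billion molecules in 0.5 ml. Even 20,000 transfected cells carrying a million receptors each would bind only about 20 billion at once. Uptake and loss of activity will lower the dose over 16 hours, but beta-catenin accumulates within a few hours and luciferase follows, leaving ample time for a response. This dose is usually submaximal, and SuperTopFlash has a wide range, so severe saturation is unlikely.

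The denominator deserves a glance, because receptors that doubled basal and stimulated signals alike would give a ratio of one. That would correctly mean no gain in fold responsiveness, and the normalised values for each medium would show it directly.

The calculated ratio should therefore be a good estimate of the pair's boost to Wnt3a fold induction at this dose and time, within the scatter of the three repeats and without a large built-in bias. Subtract the luminometer blank before dividing, and report the parental-medium values alongside the ratio.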